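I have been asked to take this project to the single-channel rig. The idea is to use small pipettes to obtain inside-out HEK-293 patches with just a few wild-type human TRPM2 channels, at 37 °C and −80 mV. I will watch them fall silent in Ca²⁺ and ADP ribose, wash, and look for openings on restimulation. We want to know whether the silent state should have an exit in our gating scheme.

Silence after my usual 1 mM EGTA wash can't rule out an exit. Human channels stay inactivated in that solution, yet some current can return after 10 mM CDTA without agonists or Mg²⁺. There is only an unquantified hint of how well this works, so I need my own check, with enough patches to catch partial recovery.

I'll assign separate patches to equal washes of EGTA, plain 10 mM CDTA, or 10 mM CDTA loaded to about 1 nM free Ca²⁺, all Mg²⁺-free. I'll analyze reopenings separately, because recovered channels apparently inactivate far sooner.

Why would one "Ca²⁺-free" bath differ from another? Most likely the inactivated channel grips Ca²⁺ too tightly to be unloaded at EGTA's 1 nM, while CDTA reaches an estimated few picomolar. Removal of Zn²⁺ or Mg²⁺ is also possible, hence my controls.

If only plain CDTA brings openings back, I'll draw a tentative exit that requires Ca²⁺ release. If either control works, I'll rethink that mechanism. For physiological Ca²⁺, I'll keep the step irreversible.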